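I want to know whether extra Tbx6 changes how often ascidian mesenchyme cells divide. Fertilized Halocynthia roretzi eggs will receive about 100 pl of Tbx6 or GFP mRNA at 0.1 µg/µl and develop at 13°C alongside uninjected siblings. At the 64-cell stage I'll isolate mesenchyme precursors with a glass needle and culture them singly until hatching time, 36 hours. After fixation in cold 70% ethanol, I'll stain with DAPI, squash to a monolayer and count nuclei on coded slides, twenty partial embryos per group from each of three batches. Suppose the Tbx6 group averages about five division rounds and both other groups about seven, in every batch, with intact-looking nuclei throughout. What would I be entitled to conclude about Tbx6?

The telling detail is that the GFP group matches the uninjected siblings. Puncturing an egg and loading it with roughly 10 pg of synthetic RNA could conceivably disturb later cleavage, but the GFP eggs receive the same wound, volume and RNA mass and still complete seven rounds. Injection therefore cannot account for the drop to five. Isolation and culture are likewise shared by all three groups.

The effect is also large. Five rounds against seven means about 32 nuclei against 128 per partial embryo, a fourfold difference that is well beyond counting error on coded squashes. It recurs in every batch, and the intact nuclei argue against loss through cell death.

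I could conclude that extra Tbx6 is sufficient to reduce the divisions that isolated mesenchyme precursors complete by 36 hours, by about two rounds. I would report the mean and spread for each batch, treating the three batches as the biological replicates. The shift is towards the lower division number of muscle, consistent with Tbx6's role in that lineage.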